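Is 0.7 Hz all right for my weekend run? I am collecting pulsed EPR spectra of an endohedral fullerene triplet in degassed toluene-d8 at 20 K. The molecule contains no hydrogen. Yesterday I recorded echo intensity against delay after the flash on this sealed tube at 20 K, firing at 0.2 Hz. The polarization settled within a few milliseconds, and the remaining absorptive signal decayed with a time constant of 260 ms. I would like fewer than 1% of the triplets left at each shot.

Padding your lifetime by a third because the solvent is deuterated would cost you scans for no benefit. Your proposed rate is fine.

That kind of allowance belongs to cases where someone measures a slow triplet in a protonated glass and carries the number over to a deuterated one. When the whole decay rate is a few per second, losing around one per second of solvent-assisted decay noticeably extends the lifetime, even for a molecule without hydrogens.

Your 260 ms, however, came from the very tube you will use, at the same temperature. Whatever toluene-d8 does to the decay is already included. You also left five seconds between flashes, and the polarization settled well before the population decayed, so the slow component is the right number to take.

Just use the standard limit, f ≤ 1/[τ ln(1/r)]. Putting in τ = 0.260 s and r = 0.01 gives about 0.83 Hz. At 0.7 Hz, around 0.4% survive. Start the run, and mention toluene-d8 and 20 K when you quote the lifetime.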